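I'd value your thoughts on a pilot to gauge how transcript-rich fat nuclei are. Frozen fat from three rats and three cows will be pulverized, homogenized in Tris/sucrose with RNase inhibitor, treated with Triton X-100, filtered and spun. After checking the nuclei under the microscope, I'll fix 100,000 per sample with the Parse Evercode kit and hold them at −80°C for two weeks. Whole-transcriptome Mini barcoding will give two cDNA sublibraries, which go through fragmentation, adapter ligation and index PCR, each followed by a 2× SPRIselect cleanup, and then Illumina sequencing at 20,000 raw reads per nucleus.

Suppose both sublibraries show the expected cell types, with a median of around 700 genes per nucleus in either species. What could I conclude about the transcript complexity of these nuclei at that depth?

The 2× SPRIselect cleanups are what stop me. These steps normally use about 0.8×, or a double-sided selection, to discard short products. At 2×, the beads retain fragments down to roughly 100 bp, so indexed adapter dimers, at roughly 130–150 bp, will come through, as will very short inserts.

Would there be enough to matter? A trace wouldn't, but you have no stringent cut anywhere after fragmentation. Short products amplify efficiently and cluster preferentially on the flow cell, so even a modest share by mass can take a large share of the reads. Your depth is counted in raw reads, so if half went to such products, each nucleus would get at most 10,000 informative ones, a depth at which gene counts are usually still rising. I can't predict the actual loss from the protocol.

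Recovering the expected cell types doesn't reassure me, because major types separate even with shallow data. Nor does agreement between sublibraries or species, since they all share the same cleanups.

So I'd read 700 genes as a lower bound on what these nuclei can yield at that depth, and I wouldn't conclude that they are transcript-poor. Use the kit's bead ratios and inspect the fragment trace before sequencing. If the libraries already exist, check adapter content, the fraction of reads with valid barcodes and mapped inserts, and saturation. If short products took a substantial share, reclean at about 0.8× and resequence.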